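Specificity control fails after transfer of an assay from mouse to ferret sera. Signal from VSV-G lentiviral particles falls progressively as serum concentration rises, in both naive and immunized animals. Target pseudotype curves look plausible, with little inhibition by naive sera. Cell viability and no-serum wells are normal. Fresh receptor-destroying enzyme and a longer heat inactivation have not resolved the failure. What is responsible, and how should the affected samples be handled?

The control envelope is the likely problem. Ferret sera can neutralize VSV-G nonspecifically, even after heat inactivation and receptor-destroying enzyme, so a control that works with mouse sera can fail with good ferret samples. The inhibitor's identity is uncertain. Your treatments argue against complement and sialylated inhibitors, and the sparing of the target by naive sera argues against an effect on the lentiviral core or reporter.

For routine testing, I'd switch to RdPro, a modified envelope from the feline endogenous retrovirus RD114, on the same backbone. Ferret sera appear to spare it, but confirm this with several naive and immune sera across your full dilution range. Infectivity should stay near 100% of no-serum wells with no dose-dependent trend. Return to the standard 30 minutes at 56°C using fresh aliquots.

Keep the affected samples. Their target titers are probably valid, but mark them as provisional until the replacement control passes. Don't normalize to VSV-G, since its decline would make neutralization look weaker. Calculate inhibition against no-serum wells, set a ferret-specific cutoff from naive sera, and compare each animal with its own pre-bleed.

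If RdPro also falls or you must keep VSV-G, pass naive and immune pools over protein A, restore the fractions to equal volumes, and test input, flow-through and eluate against target and control. Control inhibition in the eluate indicates antibody and calls for testing another envelope, such as amphotropic MLV. Inhibition in the flow-through indicates a non-IgG factor, so try lipoprotein depletion (VSV-G uses the LDL receptor family) or assay purified IgG, checking target titer recovery either way.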